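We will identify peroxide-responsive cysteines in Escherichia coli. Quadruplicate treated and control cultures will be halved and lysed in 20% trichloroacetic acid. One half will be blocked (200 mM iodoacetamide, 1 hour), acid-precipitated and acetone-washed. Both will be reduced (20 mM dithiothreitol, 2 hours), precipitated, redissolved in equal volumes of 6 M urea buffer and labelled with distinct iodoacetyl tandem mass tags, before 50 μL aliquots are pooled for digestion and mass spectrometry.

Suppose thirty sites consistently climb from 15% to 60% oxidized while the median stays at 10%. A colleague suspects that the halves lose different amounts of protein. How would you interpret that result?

The blocked half goes through an extra precipitation and wash, and the halves are then pooled by volume without matching their protein content. Your colleague may well be right that recovery differs. Since percent oxidation is the blocked signal divided by the total signal, any difference enters the estimate directly.

However, losing part of a pellet scales essentially every site in that sample by the same factor. A 20% extra loss from the blocked halves, for example, would make all values read a fifth too low in both treated and control cultures, leaving the fold changes intact. To turn 15% into 60%, relative recovery would have to shift fourfold with treatment, and that would also carry the median from 10% to about 40%. The median has not moved.

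Selective loss is a poor explanation too. It would have to affect just these proteins, about fourfold, in one half only, depending on peroxide and consistently across four cultures, even though all the material has been denatured in strong acid. Changes in protein abundance cancel because each culture supplies its own total channel.

I would interpret the thirty sites as real peroxide-responsive cysteines, whose reversible oxidation rises about fourfold against a largely unchanged background. Unequal recovery could shift the absolute percentages somewhat, but it does not account for this response.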